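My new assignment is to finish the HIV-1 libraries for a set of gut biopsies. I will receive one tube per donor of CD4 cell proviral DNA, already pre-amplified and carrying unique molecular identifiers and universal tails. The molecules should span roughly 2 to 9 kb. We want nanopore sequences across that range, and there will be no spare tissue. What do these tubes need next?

They need more DNA, and I can make it without sorting by size. Cutting gel fractions to protect the long molecules would throw away template I cannot replace. Four ten-cycle rounds with cleanups give enough for nanopore sequencing and preserve bands from 700 bp to 10 kb, so I expect my 9 kb products to survive. I will amplify each tube unfractionated with LongAmp Taq and universal primers, extending for ten minutes at 65°C. Between rounds, I will clean with 1.0× beads and put 10 µl of the 30 µl eluate into fresh mix.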